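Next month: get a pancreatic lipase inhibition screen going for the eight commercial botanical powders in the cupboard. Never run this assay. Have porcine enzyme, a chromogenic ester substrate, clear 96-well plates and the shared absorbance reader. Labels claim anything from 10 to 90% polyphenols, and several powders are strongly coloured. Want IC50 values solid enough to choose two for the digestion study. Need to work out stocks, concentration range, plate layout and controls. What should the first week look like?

I'll spend week one getting a reliable rate and an orlistat curve, then range-finding the powders.

On days one and two, I'll make fresh lipase at about 5 mg/mL, spin it down and keep the supernatant on ice. Assuming p-nitrophenyl butyrate, I'll use a 10 mM stock in acetonitrile, diluted to 0.25 mM in 200 µL of 100 mM phosphate buffer, pH 7.4. Reading at 405 nm and 37 °C, I'll dilute the enzyme until rates stay linear for 15 minutes.

Day three is for orlistat, roughly 1 nM to 10 µM, with a fixed 10 minute preincubation. I'll also make 50 mg/mL powder stocks in DMSO, noting anything insoluble.

On days four and five, I'll run seven threefold dilutions from 500 µg/mL, holding DMSO at 1%. Each powder gets three replicate columns plus an enzyme-free column for colour, so three fit per plate. The bottom row holds vehicle controls, substrate blanks and orlistat. Blank-corrected slopes should handle the colour unless wells turn cloudy or saturate the reader. Commercial powders may also contain acid added for stability. The buffer should cope, but I'll check each top dose's pH once and readjust if needed, since a drop weakens the nitrophenol colour and mimics inhibition.

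I'll dose by powder weight, since the label claims aren't comparable. Final IC50s can follow on three separate days, with the leaders retested in bile salts, because polyphenol inhibition can fade under digestion conditions.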